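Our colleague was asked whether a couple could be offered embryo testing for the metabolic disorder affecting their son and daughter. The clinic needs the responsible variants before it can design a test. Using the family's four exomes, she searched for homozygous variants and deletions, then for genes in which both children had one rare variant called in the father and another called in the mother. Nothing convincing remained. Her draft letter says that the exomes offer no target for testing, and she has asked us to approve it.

The letter should wait, because a single overlooked parental allele would have erased the causal gene from her search. She should relist all genes where the children share at least two rare heterozygous coding or splice-region variants, then use the parents to order and phase the pairs. Wherever neither parent has a call, she should inspect their reads before dismissing the variant, since carriers can be reported as homozygous reference, especially near repeats. This may still find nothing. Any recovered pair needs Sanger confirmation in the family and evidence of pathogenicity before it guides embryo testing.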